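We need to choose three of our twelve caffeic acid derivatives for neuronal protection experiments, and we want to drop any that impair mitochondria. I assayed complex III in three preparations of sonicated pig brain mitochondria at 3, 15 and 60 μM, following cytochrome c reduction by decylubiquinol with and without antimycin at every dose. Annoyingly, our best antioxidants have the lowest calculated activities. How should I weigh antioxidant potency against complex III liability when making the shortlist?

Most people would first rank the compounds by percent activity remaining and discard the bottom ones. That could eliminate your best candidates for the very chemistry that makes them antioxidants.

Your activity is a difference, and it assumes that background runs at one speed whether complex III is working or blocked. A compound that reduces cytochrome c, oxidizes quinol or shuttles between them competes for substrates and can break that assumption, even with blanks at every dose. As a matter of arithmetic, a total fixed at 80 with background rising from 8 to 44 looks like 50% inhibition.

Rebuild the liability score before weighing anything.

1. Retrieve the initial total rate T and antimycin rate B for each compound, dose and preparation, and calculate S = T − B.
2. Subtract the same preparation's vehicle values to obtain ΔT, ΔB and ΔS, with confidence intervals across preparations.
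3. Graph T, B and S together against dose in identical absolute units. This matters most, because ΔS = ΔT − ΔB and you need to see which term drives the loss.
4. Sort the compounds. Lower T with stable B supports inhibition. Higher B with steady T suggests interference. Lower T with higher B may mean both. A wide interval for ΔT, quite possible with three preparations, leaves the case unresolved.
5. Wherever B rises, omit mitochondria and test the compound with cytochrome c, with quinol and with both. Finding nothing does not rule out a bypass requiring mitochondrial material.
6. Check those compounds by oxygen consumption, since extra electron transfer can conceal true inhibition.

Penalize a derivative for complex III inhibition only where the evidence supports it. Where background explains the loss, record that the insensitive rate rose and inhibition is unproven, and let respiration guide the choice. Evidence on the concentrations at which interference starts is thin, so judge each derivative from its own dose series.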